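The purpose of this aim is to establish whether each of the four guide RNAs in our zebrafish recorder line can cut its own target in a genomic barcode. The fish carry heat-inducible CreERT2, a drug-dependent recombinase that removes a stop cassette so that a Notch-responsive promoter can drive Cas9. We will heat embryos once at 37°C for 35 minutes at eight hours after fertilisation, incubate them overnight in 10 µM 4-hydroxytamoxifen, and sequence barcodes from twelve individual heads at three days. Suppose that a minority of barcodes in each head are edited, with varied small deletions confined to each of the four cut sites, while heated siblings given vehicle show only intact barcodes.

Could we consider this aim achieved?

Your first concern is whether the deletions could be technical. Amplification and sequencing errors typically affect around one base in a thousand and are mostly substitutions, although repeats can produce false deletions. Your vehicle siblings carry the same barcode and pass through the same chemistry, so they should show those errors just as often. Their barcodes are intact. Moreover, a window of a few bases around each cut covers only a small part of the barcode, so random damage would hardly land there repeatedly and nowhere else.

Next, could one active guide make its neighbours look active? A long deletion can erase several targets, but it would also remove the sequence between them. You have small deletions confined to individual sites, which points to separate breaks. A guide could also cut another guide's target, but that generally requires a close match across about twenty bases, especially near the PAM. Unrelated targets would match at only about five positions, and nothing you describe suggests that yours are near copies.

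The low edited fraction might seem more troubling. However, a cell must respond to heat, recombine the cassette and activate the Notch promoter before it makes Cas9. If each step succeeded in half the cells, purely for illustration, only one in eight could be edited even with perfect guides. A three-day head contains tens of thousands of cells, so even a few per cent means hundreds or thousands of edited barcodes. Some will be copies inherited from one event, but varied deletions across twelve animals require many independent cuts. Incomplete induction limits what you can say about efficiency, yet it cannot create cuts that never happened.

Yes, you could consider the aim achieved, and I am confident of that reading. You asked whether each guide can cut its own target in the genome, and drug-dependent, varied deletions at all four sites are direct evidence that each one can.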